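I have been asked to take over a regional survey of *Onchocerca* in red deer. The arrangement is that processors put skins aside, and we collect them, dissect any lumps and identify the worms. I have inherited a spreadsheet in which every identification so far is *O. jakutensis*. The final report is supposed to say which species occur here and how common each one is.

Each row in this spreadsheet began with someone pulling a deer into two pieces and sending us one. That matters, because *O. jakutensis* nodules travel with the skin, whereas *O. flexuosa* tends to stay behind in the fascia over the back muscles. I could get this same spreadsheet whether *O. flexuosa* were absent or widespread, and doubly infected deer would look singly infected.

So my first job is to ring the processors. I need to be there at skinning, before anyone trims, with paired tags for skin and carcass. I must also ask them not to pick out lumpy animals for me.

On each skin I will go over the inside, concentrating on the lower back and thighs. On each carcass I will work along the fascia from the shoulder blades to the sacrum, then do the thighs. Every nodule gets a surface and a body region, and anything I cannot see gets entered as unexamined.

Does the report include species that make no nodules? It seems to, so I will also cut skin pieces of about 8 by 10 cm from the carpal joints and sternum. Methylene blue would show free worms, but shaving and digesting with subtilisin is more dependable.

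I should resist naming worms by where I found them. I will use morphology with nd5 or cox1, remembering that *O. garmsi* may have no reference sequence.

How clean will the split be? The evidence is thin, so I will make my own table of species by surface. Each prevalence will use only animals examined in the right tissue.

As for the old rows, I have no correction factor and cannot put a ceiling on *O. flexuosa*. They support an *O. jakutensis* proportion, and I will write that the other species may still be common.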